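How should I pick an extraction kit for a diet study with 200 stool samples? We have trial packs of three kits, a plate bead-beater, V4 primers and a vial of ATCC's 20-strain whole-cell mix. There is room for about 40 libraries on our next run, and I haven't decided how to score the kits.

With those supplies, you would have just one source of right answers. If a lone standard behaves oddly, its oddity gets charged to every method, and nothing in the results identifies the culprit.

Yours has a known oddity. For unexplained reasons, the ATCC mix can yield over 30% Bacillus against a nominal 6%, even with otherwise good kits. Choosing the closest match could reward poor Bacillus recovery.

Because that error can be specific to the product, buy a second whole-cell mock from another supplier. Give each kit both mocks in duplicate, a blank, and split stool from three separate donors. Add a matching DNA standard to the run. Compare genera with expectations adjusted for 16S copy number, allowing about threefold for cells. Suspect any kit that fails both mocks while others pass. If every kit severely skews one mock in the same way but recovers the other, report the skewed one and rank on the other, together with blank contamination and practicality.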